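A large change in one component looks small once it is combined with a component that barely moves. A virus resistance gene, for example, can spare a plant most of its yellowing while its leaves curl as before. A single severity score, dominated by curling, then undersells the gene.

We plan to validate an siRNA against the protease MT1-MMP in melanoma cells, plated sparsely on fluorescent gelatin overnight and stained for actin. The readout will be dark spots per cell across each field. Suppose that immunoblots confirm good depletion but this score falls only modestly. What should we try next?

This score also merges distinguishable effects, so the stubborn one may conceal the responsive one.

| Plant | Coverslip |
|---|---|
| Persistent curling | Spots beneath cells |
| Reduced yellowing | Spots away from cells |
| Severity score | All spots per cell |

You could reject a working siRNA. Depleting MT1-MMP can remove most distant spots, probably made by vesicle-borne enzyme, while barely lowering spots per degrading cell.

Reanalyse before ordering another. Sort the spots using an actin mask, then calculate the percentage of degrading cells, underlying spots per degrading cell, and outside spots per cell-free area, at matched density. Unlike a symptom, a distant spot may be something left behind, so track both groups on the same gelatin to see whether depleted cells simply travel less.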